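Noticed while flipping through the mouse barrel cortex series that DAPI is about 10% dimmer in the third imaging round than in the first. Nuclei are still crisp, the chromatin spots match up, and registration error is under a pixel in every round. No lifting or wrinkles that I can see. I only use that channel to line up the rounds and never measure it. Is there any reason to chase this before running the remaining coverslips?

No, go ahead and run the remaining coverslips. A 10% drop in DAPI by the third round is unremarkable after repeated imaging, elution and washing. Registration depends on where the chromatin features are, and your matching spots and subpixel error show that the channel is doing its job.

Keep the protocol as it is. If DAPI ever gets too faint to align in later rounds, restain it or lengthen that channel's exposure, which is harmless because you don't measure it.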